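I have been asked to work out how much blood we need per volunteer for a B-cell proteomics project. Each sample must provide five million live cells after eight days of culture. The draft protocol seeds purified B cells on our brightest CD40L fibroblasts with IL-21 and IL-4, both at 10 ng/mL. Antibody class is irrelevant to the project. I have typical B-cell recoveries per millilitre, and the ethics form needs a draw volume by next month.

The volume depends on fold expansion, so I must settle the recipe first. IL-4 looks like survival insurance, but alongside IL-21 even 1 ng/mL can lower viability, and bright CD40L feeders worsen the loss. I could be sacrificing half my harvest. We need no IgE, so I will use 10 ng/mL IL-21 alone.

The evidence covers few feeder lines, so I will pilot several donors with and without IL-4, counting live B cells on day eight. Then I will divide five million by a conservative fold expansion, and divide again by B cells recovered per millilitre.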